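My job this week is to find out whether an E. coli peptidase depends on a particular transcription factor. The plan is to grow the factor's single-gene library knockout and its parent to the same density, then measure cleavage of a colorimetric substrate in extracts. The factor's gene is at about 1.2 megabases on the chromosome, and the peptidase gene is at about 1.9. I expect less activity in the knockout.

Could the deletion itself have broken the peptidase gene? That can happen when regulator and target are neighbors, because the replaced DNA may include the target's promoter and opening codons. Low activity then proves nothing about regulation, and a narrower deletion is needed. But my two genes are roughly 700 kilobases apart. A single-gene deletion cannot reach the peptidase's coding sequence or control region from there, so the ordinary comparison stands.

I will grow independent cultures of the parent and the knockout, along with an unrelated knockout carrying the same cassette to account for the marker. A peptidase knockout will tell me how much cleavage comes from other enzymes. I will divide initial rates by total protein, subtract that background and compare the strains.

To tie any drop to the factor itself, I will put its gene back alone on a plasmid, with empty vector as the comparison. A drop that is absent from the cassette control and reversed by the plasmid will support dependence, whether direct or indirect. I am using the library strain as supplied.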